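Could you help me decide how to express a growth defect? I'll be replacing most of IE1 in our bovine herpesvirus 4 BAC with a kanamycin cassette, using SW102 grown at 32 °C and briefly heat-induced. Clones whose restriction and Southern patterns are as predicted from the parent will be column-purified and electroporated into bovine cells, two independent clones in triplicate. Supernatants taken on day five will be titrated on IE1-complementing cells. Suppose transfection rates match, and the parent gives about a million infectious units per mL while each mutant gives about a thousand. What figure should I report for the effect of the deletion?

Recombineering in SW102 uses a brief pulse of lambda Red expression to exchange your target for the cassette, and growth at 32 °C keeps recombination repressed the rest of the time. Electroporated BAC DNA then initiates infection, so the day-five supernatant reflects virus reconstitution plus subsequent rounds of spread. Titrating on complementing cells lets mutant particles register even though they lack IE1, making the two titres comparable.

An unintended change elsewhere in the BAC could also lower yield. However, your restriction and Southern patterns argue against large rearrangements, and two independent clones are very unlikely to acquire separate small mutations that produce the same defect. With transfection rates also matched, the comparison stands.

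Report an approximately 1,000-fold reduction in infectious yield, or 3 log10, which leaves the mutant at about 0.1% of the parent. Calculate it from the log-transformed titres, taking the difference between the parent mean and each mutant mean, and give a 95% confidence interval from your replicate electroporations. Show the two clones separately so that readers can see their agreement.

Suitable wording would be: "Replacement of most of IE1 with a kanamycin cassette reduced infectious virus in the supernatant approximately 1,000-fold at five days after electroporation, from about 10⁶ to about 10³ infectious units per mL, in each of two independent clones titrated on IE1-complementing cells."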